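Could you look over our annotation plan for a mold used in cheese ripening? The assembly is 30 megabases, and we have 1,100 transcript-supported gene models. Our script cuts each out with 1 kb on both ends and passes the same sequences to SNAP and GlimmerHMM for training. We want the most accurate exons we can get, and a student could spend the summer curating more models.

Test that 1 kb setting before committing the summer, because flank length can count for as much as extra genes. A shared export may suit GlimmerHMM yet leave SNAP up to roughly ten exon points short.

First, withhold separate tuning and test genes. Next, cut the same training genes with 250, 500 and 1,000 bases at each end, and train both programs on all three versions. Finally, choose a length per program by exact-exon sensitivity and specificity within the tuning genes, and score the test genes once. Evidence across species is thin, so let your mold's scores decide.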